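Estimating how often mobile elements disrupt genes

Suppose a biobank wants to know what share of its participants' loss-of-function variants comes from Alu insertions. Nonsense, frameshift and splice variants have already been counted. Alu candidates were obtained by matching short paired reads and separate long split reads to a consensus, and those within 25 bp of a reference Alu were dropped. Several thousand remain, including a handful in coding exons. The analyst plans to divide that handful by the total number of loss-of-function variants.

The numerator is only a handful of calls. True coding insertions are so scarce that an artifact too rare to affect overall accuracy can substantially inflate this ratio.

One such artifact comes from 7SL RNA, from which Alu evolved. Its genes and pseudogenes yield reads resembling the consensus, yet their srpRNA classification keeps them out of an Alu mask. Before counting, reject any candidate within 200 bp of a 7SLRNA annotation.

Another comes from ordinary fragments of extreme length that end in a reference Alu. These can place a false call hundreds of bases beyond the 25 bp buffer. For pair-only calls, widen the buffer to one library fragment length, initially an upper percentile, and demand two fragments per side. Spare uniquely anchored long split reads, which fragment length does not affect.

Neither distance is established as best, so confirm that candidate density levels off beyond each. Then test every surviving coding candidate by PCR, since a random validation sample may contain none. Calculate the share from confirmed events, noting that masking and incomplete detection hide some real ones.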